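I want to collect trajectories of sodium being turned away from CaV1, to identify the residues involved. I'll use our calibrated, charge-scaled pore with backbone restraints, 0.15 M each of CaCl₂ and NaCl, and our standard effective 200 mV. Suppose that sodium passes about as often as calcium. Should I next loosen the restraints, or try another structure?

Before changing the model, consider the force you apply to speed it up. A gate that rejects something under a light load may pass it under a heavy one, so accelerating a process can abolish the behaviour under study.

Your gate is the calcium held in the filter, which a high field probably weakens or lets sodium bypass. You would blame a usable structure, and map contacts in a pore that had stopped selecting.

Lower the voltage first. Near-equal passage is expected of this model at 200 mV, whereas 100 mV gives a calcium preference of about 35-fold. Halve the field, leave everything else alone, and gather tens of microseconds. Check that sodium conductance is far below its calcium-free value at the same effective voltage, and then take your rejection events from those mixed runs.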